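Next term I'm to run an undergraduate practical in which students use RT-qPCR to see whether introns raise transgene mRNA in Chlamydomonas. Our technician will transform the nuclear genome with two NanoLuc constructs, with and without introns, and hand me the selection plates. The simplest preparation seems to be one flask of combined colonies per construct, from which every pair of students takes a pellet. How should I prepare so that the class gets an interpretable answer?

Each colony on those plates will come from its own random integration, and often most survive selection without expressing the reporter. RT-qPCR on such a mixture can look flat even when luciferase activity differs greatly. Only one study underlies that warning, but I don't want a class wrongly concluding that introns leave mRNA unchanged.

Depending on the lab and construct, I could get fewer than one expresser in twenty or as many as four in five. A PSAD or CA1 terminator can give more than RPS29, while tying expression to the marker won't guarantee a majority. So I'll count, testing 96 random clones of each construct beside the parent strain.

If both sets mostly glow, I'll rehearse with combined colonies and switch to selected clones if activity differs without mRNA following. If a set has no positives, I'll pick more and rethink the reporter design. If either has just a minority, I'll prepare both this way.

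1. I'll grow 160 randomly picked colonies apiece in 200 µL TAP per well for three days.
2. I'll add 50 µL Nano-Glo reagent to 50 µL of each culture. Its score will be luminescence minus the parent's, divided by chlorophyll fluorescence at 440 nm excitation and 680 nm emission.
3. I'll grow up the five highest scorers per construct, extending both screens equally if I'm short. Expression can disappear, so I'll retest before class.
4. I'll mix each five in equal cell numbers and hand out pellets of about 3 × 10^7 cells for RNA extraction and DNase treatment.
5. Students will amplify the transgene and GBLP, confirming that transgene signal stands well apart from parental and no-reverse-transcriptase wells.
6. They'll subtract GBLP Cq from transgene Cq, subtract the intronless ΔCq from the intron-containing ΔCq, and compute 2^(−ΔΔCq).

The worksheet will ask for two results: the fold change among top expressers, and the fraction of clones expressing, calculated from my plate readings.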